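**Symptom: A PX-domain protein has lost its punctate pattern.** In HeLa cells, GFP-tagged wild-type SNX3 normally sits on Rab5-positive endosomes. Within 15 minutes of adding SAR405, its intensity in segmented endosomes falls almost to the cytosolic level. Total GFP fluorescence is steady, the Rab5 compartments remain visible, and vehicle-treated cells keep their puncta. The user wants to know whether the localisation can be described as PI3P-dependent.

**Diagnosis:** Lost localisation can mislead when it comes from mutations that also disrupt a protein association. In TKS5 R42A/R93A, for example, R42A removes detectable lipid binding, but R93A removes MT1-MMP association and endosomal recruitment. Such cases need single mutants tested against partners. Here the domain is wild type, and the lipid itself was acutely depleted by inhibiting VPS34, so that ambiguity is absent.

**Action:** Accept the usual reading. Plot background-corrected endosomal intensity over time against vehicle, repeat independently, and report that the localisation depends on PI3P.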